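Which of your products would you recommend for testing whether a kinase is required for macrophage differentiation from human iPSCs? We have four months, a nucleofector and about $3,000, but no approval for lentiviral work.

I don't sell products, but I'd use Cas9 ribonucleoprotein knockout by nucleofection, which needs no virus.

Buy high-fidelity Cas9 and two or three synthetic guides against the early kinase domain, for example from IDT's Alt-R range. Start with 200,000 cells, 40 pmol Cas9 and 100 pmol guide per 20 µL. On a Lonza 4D, try P3 solution with CA-137, then recover with ROCK inhibitor. Keep two or three sequenced knockout clones from independent guides, plus mock-edited controls, and confirm protein loss.

Make embryoid bodies with BMP4, VEGF and SCF, generate precursors with IL-3 and M-CSF, and mature them in M-CSF. Measure yield, CD45, CD14 and CD163, checking CD34 and CD43 earlier to distinguish a general blood defect.

Allow six weeks for clones and six for differentiation, with staggered replicates. Budget roughly $1,000 for editing, $1,500 for media and cytokines, and $500 for validation. That's tight, so borrow antibodies, and practice differentiating the parental line while you edit.

If cloning drags, use pools with over 80% knockout and see whether frameshift alleles become depleted during differentiation. If the iPSCs need the kinase, a selective inhibitor added at different stages is the better route.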